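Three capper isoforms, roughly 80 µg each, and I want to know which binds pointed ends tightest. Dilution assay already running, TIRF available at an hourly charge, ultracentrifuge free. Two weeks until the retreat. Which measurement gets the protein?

Give it to seeded pointed-end elongation, which uses your dilution assay's reagents and can rank all three in a few days. Some cappers block growth at nanomolar concentrations yet need micromolar to slow subunit loss, so dilution could use up your protein and understate binding. Pelleting is a poor fit because ends are so scarce that side binding and trapped protein swamp the signal. TIRF would spend your money and much of the two weeks on setup.

Budget the protein first. For a 40 kDa capper, 80 µg is 2 nmol. An eight-point, threefold series from 2 µM down in 100 µL reactions uses about 12 µg, so a pilot and triplicates fit with some to spare. Use a microcuvette or plate, and freeze single-use aliquots.

Start with 10 nM, 100 nM and 1 µM of each isoform, then center the titrations on the midpoints you find. Incubate seeds (0.8 µM F-actin with 8 nM capping protein, or gelsolin-capped filaments) with capper, then add 2 µM monomeric actin (8% pyrene) in polymerization buffer. Run all three side by side on the same filament stock, with matched storage buffer and a no-capper control, on three separate days. Check the stock concentrations on one gel, since any error there goes straight into the ranking.

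Fit initial rates for both midpoint and plateau, because an isoform can bind tightly yet cap leakily. Report apparent Kd values, since only direct binding measurements can confirm true affinity, and treat differences under twofold as a tie unless the repeats are very tight. Monomer sequestration also inhibits growth, but can't explain strong inhibition at tens of nanomolar. Run your top dose without seeds too, since nucleation can mask inhibition.

If the pilot shows micromolar midpoints, shrink the volume and compare all three at two or three shared concentrations. If the midpoints approach the concentration of ends, use fewer ends, or the isoforms will all look alike.

Aim to finish in the first week and keep about 20 µg of each. Use that to compare protection against subunit loss, diluting capped pyrene filaments to about 0.1 µM actin with capper already in the buffer. Report that separately, since weak protection wouldn't overturn the elongation ranking. TIRF becomes worthwhile after the retreat, if you want to know whether the isoforms differ in how long they stay bound.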